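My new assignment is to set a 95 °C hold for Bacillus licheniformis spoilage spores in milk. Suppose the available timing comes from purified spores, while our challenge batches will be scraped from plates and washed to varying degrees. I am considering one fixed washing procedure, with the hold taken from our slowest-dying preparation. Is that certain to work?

No. It is my sensible first attempt, but it needs verifying.

Without it, I risk undertreating by borrowing the purified timing. Crude B. subtilis and B. cereus spores outlast purified ones in dense aqueous suspension at 90–93 °C, though I can't assume that size or direction for my species in milk.

I'll compare survival curves in milk at 95 °C for the crudest and cleanest portions of two harvests, matching counts, storage and preheating. Then I'll document one cleanup, take the slowest relevant time, and accept it only after verification in our actual process.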